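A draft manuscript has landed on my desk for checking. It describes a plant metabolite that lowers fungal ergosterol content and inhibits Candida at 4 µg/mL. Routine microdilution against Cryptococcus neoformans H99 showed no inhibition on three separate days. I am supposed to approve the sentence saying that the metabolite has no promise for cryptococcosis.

I cannot approve that from air incubation alone. Tissue contains about 5% CO2, which can make Cryptococcus more susceptible to compounds that disturb membrane synthesis. Whether ours behaves that way needs measuring. I will inoculate two buffered dilution plates from one suspension and hold both at 35°C for 72 hours, one in air and one in 5% CO2. Provided each drug-free control grows well, I will report both MICs. Potency in CO2 near the Candida value would justify follow-up, whereas two negatives would justify moving on. Meanwhile, the question stays open.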